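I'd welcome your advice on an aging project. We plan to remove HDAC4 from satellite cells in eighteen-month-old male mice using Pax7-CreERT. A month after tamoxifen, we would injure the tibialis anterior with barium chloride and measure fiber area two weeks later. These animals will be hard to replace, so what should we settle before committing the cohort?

Settle whether HDAC4 protein is gone from uninjured satellite cells. Another target, CaMKII, can remain in them three months after tamoxifen, so a month is not automatically enough, though HDAC4 may clear faster.

Sort cells from a few knockouts and controls at your intended injury date. Measure recombination and protein straight away, without culture, and put right any problem with purity or deletion. If HDAC4 is absent and you don't need it depleted in fibers, I would keep your single injury.

I would change my mind if clean, well-recombined cells kept the protein while cells from the same animals' once-regenerated legs lost it. In that event, pilot two injuries against one. Allow eight weeks between them, check protein, fiber size and Pax7-positive cells in separate mice before reinjury, and measure area 14 days afterward. Treat Cre-negative floxed and Cre-only controls identically. Any deficit could involve fibers too, since they acquire knockout nuclei by fusion.

For now, commit only the mice needed for the protein check.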